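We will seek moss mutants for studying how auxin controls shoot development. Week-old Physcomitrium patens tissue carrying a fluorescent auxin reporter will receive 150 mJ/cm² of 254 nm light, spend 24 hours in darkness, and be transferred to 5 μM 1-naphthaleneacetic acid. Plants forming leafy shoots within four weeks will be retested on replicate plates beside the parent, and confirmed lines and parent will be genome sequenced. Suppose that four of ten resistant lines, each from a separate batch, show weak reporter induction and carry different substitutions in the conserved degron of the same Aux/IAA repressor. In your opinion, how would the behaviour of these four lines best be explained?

Let's start with what we are borrowing from Arabidopsis. There, auxin helps TIR1/AFB receptors grip the Aux/IAA degron, the repressor is destroyed, and ARFs activate their targets. Moss has the same machinery. Its readout differs, because high auxin drives rhizoid formation at the expense of leafy shoots, so making shoots on 5 µM NAA signals a reduced response. The tissue is also haploid and regenerates from single cells, so we see mutations without crossing.

Could other UV-induced mutations be responsible? Each line will carry some, but four independent, different substitutions in one tiny motif are very unlikely to be bystanders. Could the weak fluorescence reflect a damaged reporter? That would require four further coincidences and would not explain the shoots.

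We would best explain these lines as gain-of-function mutants with a stabilised Aux/IAA repressor. The substitutions weaken auxin-dependent binding to TIR1/AFB, so the protein escapes degradation and keeps repressing ARF targets. Reporter induction is therefore weak, and NAA can no longer divert shoot development into rhizoids. One stabilised repressor is enough even with its paralogues intact. Recreating one substitution in the parent should reproduce both traits.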